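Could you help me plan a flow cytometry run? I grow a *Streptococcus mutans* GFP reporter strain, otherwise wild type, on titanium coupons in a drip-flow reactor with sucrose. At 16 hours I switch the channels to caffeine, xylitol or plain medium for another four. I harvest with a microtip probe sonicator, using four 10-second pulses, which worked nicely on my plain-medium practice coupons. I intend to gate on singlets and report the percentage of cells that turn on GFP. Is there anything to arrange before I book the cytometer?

Yes. Set your sonication time using the treated coupons. Four hours of caffeine or xylitol can make an existing biofilm much harder to break apart, even while growth slows. Stress induces the surface lectin GbpC, which seems to tie cells to the glucan already around them. Your four pulses may therefore leave large clumps in the treated tubes alone. The singlet gate would discard them, possibly along with your most responsive cells.

1. Grow pilot coupons for all three conditions, using your real doses and timing.
2. Give them 4, 8, 12 or 16 pulses of 10 seconds on and 10 seconds off, on ice. Keep the volume, amplitude and tip depth fixed. Twelve pulses is a reasonable starting point in a cup horn, but your probe needs its own calibration.
3. Before any filtering, photograph at least three transmitted-light fields per sample.
4. Divide the area of objects larger than a cell pair by the total cell area. This aggregated fraction understates thick clumps, so take even a few seriously.
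5. Find the condition that is slowest to disperse, and select the lowest pulse count that reduces it to singles and pairs. Use that count for every coupon, including controls.
6. Verify that the aggregated fraction is now similarly low in all groups. Compare control colony counts and GFP brightness with those after four pulses. If either falls, improve the cooling or lower the amplitude, and repeat the pilot.
7. Run the cytometry with your singlet gate.

If cohesion itself interests you, give separate coupons the mild routine that just disperses controls and score the remaining aggregates.

The evidence for sonication resistance is qualitative and comes from one strain background in vitro, and the gating bias is inferred. Your pilot images will show how much toughening occurs in your reactor.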